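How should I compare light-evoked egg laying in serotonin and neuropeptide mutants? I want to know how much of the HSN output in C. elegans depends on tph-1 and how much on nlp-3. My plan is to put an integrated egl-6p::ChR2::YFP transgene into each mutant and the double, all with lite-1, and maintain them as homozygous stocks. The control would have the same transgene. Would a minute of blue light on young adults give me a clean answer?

The minute of light is fine, but test animals heterozygous for the transgene. With wzIs30, the usual integrant of that construct, some homozygotes have abnormally developed HSNs and a small percentage are visibly egg-laying defective. Heterozygotes have normal-looking HSNs. This is bench experience without a formal tally, and the same sort of experience points to similar defects with HSN-expressed transgenes in nlp-3 mutants.

Your control cancels the side effect only if it is equal in every background. Whether some mutants are more susceptible is unsettled, and in one that is, you would credit a missing transmitter for the effect of a malformed neuron. Culling egg-laden homozygotes is confounded here because your mutations cause retention themselves.

For each of your four genotypes, make one strain homozygous for the transgene and one without it. Both must be homozygous for lite-1 and the relevant tph-1 and nlp-3 alleles. Culture at 20°C, mate transgenic males to nontransgenic hermaphrodites, and pick offspring with the fluorescent marker. Do not propagate these for later assays, since selfing regenerates homozygotes.

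For the plates, dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture, seed 200 μl per 60 mm NGM plate, and grow for 24 hours at 25–37°C. Make a no-retinal set too. Move late L4 hermaphrodites onto them, wait 24 hours, and count eggs during 60 seconds of 470 nm light at 3.2 mW/cm². A single copy of wzIs30 gives reliable laying in controls.

Other insertions are untested, so if yours is different, or a response is unexpectedly weak, examine HSNs in unselected animals of the assayed genotypes and change any transgene that leaves heterozygotes abnormal. Build the eight parental strains, and take your tph-1 and nlp-3 comparison from four fresh crosses per replicate.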